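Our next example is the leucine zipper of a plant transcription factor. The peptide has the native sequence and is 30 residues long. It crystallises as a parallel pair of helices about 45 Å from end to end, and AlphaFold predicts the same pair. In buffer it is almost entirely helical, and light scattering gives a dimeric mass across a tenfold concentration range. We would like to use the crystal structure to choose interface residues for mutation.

Before trusting a coiled-coil dimer, ask whether the same two chains could plausibly pack in a very different shape. With a long helical segment, they sometimes can. Each chain doubles back, and the two hairpins make a four-helix bundle that weighs exactly what the extended dimer weighs. Because the packings are close in energy, the crystal and the prediction can both miss it. That is when you need length and thickness from solution X-ray scattering.

Now count our residues. We have thirty. Spend four on a turn and each arm has thirteen, which is less than two heptads. For an ordinary leucine zipper, arms that short offer no realistic competition to a continuous four-heptad interface. Folding back gives us no reason to book beamtime here.

So we use the structure as it stands. Pick the buried residues at heptad positions a and d, substitute them one at a time, and include an exposed f position as a control. Then compare each variant's mass and melting curve with those of the native peptide.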